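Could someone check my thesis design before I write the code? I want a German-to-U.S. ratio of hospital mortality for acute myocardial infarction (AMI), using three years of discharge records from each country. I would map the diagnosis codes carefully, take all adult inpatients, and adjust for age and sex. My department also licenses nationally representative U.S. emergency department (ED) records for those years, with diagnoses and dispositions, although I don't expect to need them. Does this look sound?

**Best answer:** You do need those ED records. U.S. inpatient data leave out people who die in the ED before admission, while German data count them. Expect your U.S. file to lack about one in eight hospital AMI deaths. No code mapping can recover patients who aren't there, so your ratio would be inflated. Billing rules are a likely explanation, though admission workflow is also possible, and the fix is the same either way.

1. Calculate D/N for each country. N is inpatient cases, and D is their deaths in the same hospital within 30 days.
2. In the U.S. ED file, count deaths without admission that have AMI as the first-listed diagnosis. Call this E, using the sampling weights if the file has them.
3. Calculate (D + E)/(N + E) for the U.S. These people are both cases and deaths, so they go above and below the line. Germany keeps D/N.
4. Leave out ED patients who were released alive or transferred onward. Retain transferred inpatients in both countries.
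5. Standardize every rate to one population by sex and 5-year age group, then divide the German rate by the usual and corrected U.S. rates.

Step 3 matters most. It keeps early deaths in the measure, but it may overcorrect, because some could be out-of-hospital arrests that Germany would not code as AMI.

If you lose ED access, use (D − D0)/(N − N0) in both countries, where N0 counts stays beginning and ending on one date and D0 their deaths. That lowers the ratio similarly, but sacrifices over a quarter of AMI deaths where recording is complete and understates absolute mortality.

Most of the gap will survive correction. That doesn't establish better U.S. care, since U.S. stays are much shorter and severity may differ. Add the ED deaths, and put both ratios in your main table.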